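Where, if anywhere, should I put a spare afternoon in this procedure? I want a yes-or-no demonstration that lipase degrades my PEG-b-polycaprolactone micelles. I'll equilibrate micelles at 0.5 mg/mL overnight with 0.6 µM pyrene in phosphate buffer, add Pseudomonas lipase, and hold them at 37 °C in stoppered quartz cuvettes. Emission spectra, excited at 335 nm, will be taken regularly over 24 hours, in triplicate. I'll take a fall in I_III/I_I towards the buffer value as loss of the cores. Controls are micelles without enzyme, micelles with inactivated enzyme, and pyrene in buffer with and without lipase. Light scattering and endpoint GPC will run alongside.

Pyrene's band ratio reports the polarity around the probe, and its use with micelles relies on a hydrophobic interior that differs clearly from water. Polycaprolactone is more polar than the hydrocarbon core of a simple surfactant, so the span will be smaller, but it still takes up pyrene strongly and gives a distinguishable ratio. The direction is right too, since I_III/I_I falls as pyrene enters water.

Would digestion actually leave the probe in water? With a fatty ester, the products could form new aggregates and conceal the reaction. Polycaprolactone ultimately gives soluble 6-hydroxyhexanoic acid, and the released PEG offers little shelter. Longer oligomers or surviving cores might retain pyrene and delay the fall, which would complicate a rate measurement. For a yes-or-no result, endpoint GPC can reveal cleavage even if the fluorescence lags.

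Could the enzyme itself move the ratio? Proteins can bind pyrene, and additives in a lipase preparation can disturb micelles. Pyrene in buffer with lipase shows the endpoint to expect in the presence of protein, while inactivated enzyme tests for effects that need no catalysis. Micelles alone cover spontaneous hydrolysis and drift over a day at 37 °C.

At 0.6 µM, pyrene is around its aqueous solubility, so release should produce little crystallisation or excimer. Stoppers limit evaporation, and moderate bleaching or adsorption largely cancels in a ratio. Complete hydrolysis would release at most about four millimolar acid, and less given the PEG fraction. Ordinary phosphate buffer should absorb much of that, and any acidification would follow from the very degradation you want to demonstrate.

Might the cores disappear without chains being cut? Fluorescence alone could not exclude dissociation or precipitation, but scattering follows the particles and GPC follows the chains. A falling ratio, loss of micellar scattering and reduced molar mass, found only with active enzyme, would leave no plausible rival explanation.

I cannot see an extra experiment likely to change your answer. Run the procedure as written and spend the afternoon on something else.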